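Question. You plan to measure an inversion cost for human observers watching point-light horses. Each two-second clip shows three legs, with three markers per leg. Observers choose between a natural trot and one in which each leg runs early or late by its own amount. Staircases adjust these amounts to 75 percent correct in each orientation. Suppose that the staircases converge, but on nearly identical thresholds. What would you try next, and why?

Model answer. A ceiling effect is the obvious worry, but converged staircases hold performance well below perfect in both orientations.

More important is how much the wrong alternative has in common with the right one. A discrimination measures only what separates two stimuli. If a manipulation reduces a quality present in both, it may change perception greatly while leaving the threshold where it was.

In this design, every leg in the foil still moves exactly as a real leg does. With human fighters, such foils yield almost no inversion cost, probably because both alternatives look human and suffer similarly when upside down. The altered horse may likewise still look like a horse. If so, the ratio would be pushed towards one, and we might wrongly decide that animal motion does not engage orientation-sensitive processing. This is only a suspicion, because the evidence concerns human fights drawn with short-lived dots.

I would next pilot foils whose joints are out of step within each leg. I would draw three time offsets and give one to each marker of a leg, reusing the same three, freshly shuffled, in the other legs. For comparison, I would give each whole leg one of those offsets, which matches the total perturbation. Both schemes would use two-second clips, with both alternatives flipped on inverted trials. If horses behave like fighters, inverted thresholds should be similar across schemes, and only within-leg scrambling should give a lower upright threshold. In that case I would adopt it for the main experiment.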